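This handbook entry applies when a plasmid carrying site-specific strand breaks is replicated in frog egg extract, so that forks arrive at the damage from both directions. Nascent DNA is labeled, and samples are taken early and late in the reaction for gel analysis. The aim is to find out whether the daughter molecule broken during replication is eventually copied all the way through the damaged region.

Most people first try adding more Cas9 nickase targets, because extract reseals nicks quickly. Avoid this. A five-target array collapses most forks yet can leave repair synthesis undetectable. Obstruction by bound Cas9 is the likely, unproven reason.

1. **Prefer enzyme-free nicks.** Nick five same-strand Nb.BsmI sites alternating with six tet operators in a 23 bp repeat, then gel-purify so that no enzyme remains.
2. **Protect them.** Bind Tet repressor for one hour and supplement the extract too, because it inhibits ligation while letting forks through. Leave it out of the no-collapse control.
3. **If Cas9 is essential, use one target.** Include a nuclease-dead control and about six replicates, since results scatter.
4. **Measure collapse early.** Each event yields one linear (L) and one circular (C) daughter, so undigested monomer signals give the collapsed fraction f = 2L/(L + C).
5. **Extract two-hour samples with phenol–chloroform.** Columns lose large repair products.
6. **Digest and compare with 1 − f/2.** Normalize the spanning fragment to a control fragment and the no-collapse reaction, allowing for replication efficiency. Unbroken daughters supply this baseline, so only signal above it shows repair.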